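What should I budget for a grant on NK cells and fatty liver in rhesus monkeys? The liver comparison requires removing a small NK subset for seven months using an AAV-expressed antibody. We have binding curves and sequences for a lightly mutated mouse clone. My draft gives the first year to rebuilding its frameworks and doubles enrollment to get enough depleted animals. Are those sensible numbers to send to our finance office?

Fund a small pilot before committing to either expense. Your allowances fit heavily mutated HIV antibodies, which often provoke anti-drug responses and can greatly overstate your likely losses. Untouched mouse variable domains on rhesus IgG1-LS, delivered by intramuscular AAV9 with miR-142 target sites, can keep cells depleted beyond seven months without immunosuppression. Try that construct, tracking antibody concentration, anti-drug responses and cell counts, then set enrollment. Keep some spare animals and make grafting a contingency, because evidence is sparse and durability in uninfected monkeys remains unconfirmed.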